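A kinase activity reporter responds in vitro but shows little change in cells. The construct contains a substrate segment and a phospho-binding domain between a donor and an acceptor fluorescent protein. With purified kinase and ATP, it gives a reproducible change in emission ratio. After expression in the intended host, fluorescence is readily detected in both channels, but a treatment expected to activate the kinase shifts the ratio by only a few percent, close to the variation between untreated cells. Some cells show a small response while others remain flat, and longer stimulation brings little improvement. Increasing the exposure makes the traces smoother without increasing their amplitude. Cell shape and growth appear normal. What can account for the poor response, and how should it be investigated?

The likeliest explanation is that cellular phosphatases keep the reporter mostly unphosphorylated. Alternatively, the kinase is not activated or cannot reach it, or the reporter is already phosphorylated at rest.

Run a Phos-tag western on untreated, stimulated, kinase-inhibited and phosphatase-inhibited cells (50 nM calyculin A for 15 minutes suits mammalian serine/threonine sites). Include a nonphosphorylatable mutant, and blot an endogenous substrate.

If that substrate doesn't respond, fix the stimulus. If only phosphatase inhibition gives strong reporter phosphorylation, add a kinase docking motif or target the reporter to the kinase's compartment. High basal phosphorylation calls for serum starvation or a weaker substrate.

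If phosphorylation changes but the ratio doesn't, check for cleavage and background fluorescence, then try longer linkers or another fluorophore pair. Also compare dim and bright cells, since excess reporter can swamp the kinase.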